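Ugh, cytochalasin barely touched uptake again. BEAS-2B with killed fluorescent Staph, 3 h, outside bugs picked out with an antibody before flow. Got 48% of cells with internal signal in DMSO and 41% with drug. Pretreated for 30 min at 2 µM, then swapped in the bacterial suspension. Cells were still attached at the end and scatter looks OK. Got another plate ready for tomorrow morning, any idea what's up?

My best bet is washout, if the bacterial suspension had no drug in it. Cytochalasin is reversible, so the cells would have had most of the three hours to recover. Tomorrow, keep 2 µM in throughout, with matched DMSO.

If it was already in there, I'd suspect these, in order:

1. Outside bugs are escaping the antibody and scoring as internal. Run a 4 °C binding control, which should give almost no internal signal. If it reads high, titrate up the antibody, break up clumps, and stain cold after detaching.
2. The drug is weak. Use a fresh aliquot and check that it's cytochalasin D, as B is less potent. Treated cells should visibly retract within an hour, and phalloidin should show disrupted actin. Attachment and scatter won't tell you that.
3. The readout is saturating. One bacterium makes a cell positive, so compare fluorescence per positive cell in today's files, and try one hour or fewer bacteria.

I'd run DMSO, pretreatment only, continuous drug at 2 and 5 µM, and the cold control, with a viability dye. If only continuous drug works, it was washout. If everything stays high, including the cold wells, check a confocal stack for surface-stuck bugs. If the cold control is clean but drug still fails, try 1 µM latrunculin A.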